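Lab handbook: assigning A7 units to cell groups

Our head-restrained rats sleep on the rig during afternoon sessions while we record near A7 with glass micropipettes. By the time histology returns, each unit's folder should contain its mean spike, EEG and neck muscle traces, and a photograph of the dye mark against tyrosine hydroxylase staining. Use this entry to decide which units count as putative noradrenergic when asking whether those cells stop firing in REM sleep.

1. Divide each spike's onset-to-trough time (D3) by its onset-to-zero-crossing time (D2). Noradrenergic-type spikes have a disproportionately late trough. Ordinary spikes stretch as a whole, so they can pass a width test while their ratio stays near 1.5.
2. Keep those measurements uniform, since filtering and landmarks affect timing. Use 0.3–3 kHz, one onset rule, and the crossing and trough that follow the upward main peak.
3. Shortlist ratios above about 1.7, including smooth spikes. Insisting on a notch could lose most of your A7 candidates.
4. With sleep data hidden, plot the ratios and shift the boundary into their gap, because 1.7 rests on limited evidence. Leave a continuous distribution undivided.
5. Accept shortlisted units only when the dye lies among stained neurons, because other cells can share this shape. Slow, regular waking discharge near 1 Hz adds support, but selecting on REM silence would make our answer circular.
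6. Remeasure across states and rerun with borderline units switched, since faster firing can nudge ratios upward.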